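Removing calcium and adding it back is meant to reveal whether calcium regulates a transporter. In negatively charged lipid vesicles at low salt, however, even a transporter without its calcium sensor responds, probably because the membrane needs divalent ions. Magnesium serves equally well. Withdrawing a whole ingredient removes its incidental effects along with the interesting one.

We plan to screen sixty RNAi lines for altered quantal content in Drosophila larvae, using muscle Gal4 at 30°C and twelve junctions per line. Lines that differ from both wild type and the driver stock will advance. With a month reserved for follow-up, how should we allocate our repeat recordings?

The shortlist depends on a reference that lacks an entire component. If that component has effects of its own, its absence sets a different baseline.

- Calcium's specific action corresponds to the knockdown.
- Its probable support of the membrane corresponds to the driver's own influence.
- The magnesium buffer corresponds to a driver with a neutral hairpin.

Unlike the transporter assay, this rule risks missing something real. A line that loses compensation could land at wild-type quantal content and never be repeated.

Muscle Gal4 alone at 30°C can reduce quantal size by 35–40% and increase quantal content by roughly 50%, and nobody knows why. Shortlist against co-reared driver heterozygotes carrying a neutral hairpin, using wild type to measure that offset. Then spend the month repeating candidates at 25°C, because heat plus receptor impairment can itself make compensation fail. Verify knockdown in those repeats, since cooling weakens Gal4.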